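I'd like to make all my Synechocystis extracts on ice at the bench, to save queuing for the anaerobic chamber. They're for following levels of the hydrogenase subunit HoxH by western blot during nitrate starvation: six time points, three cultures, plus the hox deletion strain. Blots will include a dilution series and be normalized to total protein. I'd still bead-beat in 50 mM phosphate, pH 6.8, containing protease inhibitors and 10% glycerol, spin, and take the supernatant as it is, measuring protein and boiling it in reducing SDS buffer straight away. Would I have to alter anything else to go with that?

Air-saturated buffer on ice holds roughly 0.4 mM oxygen. An extract containing a few milligrams of protein per millilitre, of which HoxH is a small fraction of a percent, holds well under a micromolar hydrogenase. Oxygen will therefore be in vast excess, and the enzyme should quickly become inactive. That inactivation, however, is chemistry at the metal centre. The blot detects a polypeptide of about 53 kDa after boiling in SDS, which dismantles the centre anyway. A few added oxygen atoms would change its mass by about 0.1%, far below gel resolution, and any disulfides formed in air will meet a large excess of reductant in the sample buffer.

Losing signal would require the chain to be cut or discarded. Proteolysis has only minutes to act, in chilled buffer containing inhibitors, before boiling ends it. Heating during bead-beating is no greater at the bench than in the chamber. Some HoxH may sediment with membranes, but the buffer and spin are unchanged, and there is no particular reason to expect brief air exposure to redistribute it. New expression in response to oxygen is also too slow in cold cells to compete with changes accumulated over hours or days of starvation.

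The larger quantity is the denominator. Phycobiliproteins can make up a third to a half of soluble protein and are degraded during nitrate starvation, so a constant amount of HoxH per cell could appear as a rise of up to about twofold per microgram loaded. This belongs to the meaning of a total-protein measurement and would be identical for anaerobic extracts, so it gives no reason to use the chamber. The deletion strain already establishes band identity, the dilution series establishes the usable signal range, and three cultures show the biological scatter.

The extracts can all be made on ice at the bench with no other change to the procedure, and the results read as HoxH relative to total extracted protein.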